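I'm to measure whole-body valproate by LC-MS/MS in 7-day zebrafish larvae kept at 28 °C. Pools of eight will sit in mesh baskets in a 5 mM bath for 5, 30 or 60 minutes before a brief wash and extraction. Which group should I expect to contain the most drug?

My instinct says the longest soak, which assumes that nothing reverses the gain along the way. That assumption fails when clearance or compensation has time to erase an early rise before sampling. With valproate, larvae left for 18 hours can hold only a third of their one-hour level. The reason is unsettled and reports are mixed, so anyone dosing overnight should check.

But my last basket comes out at 60 minutes. At this age and dose, levels climb across these three times, so the ordinary expectation holds and I need no extra harvests.

I'll expect the most at one hour, around three times the five-minute value, though still just 2–3% of the bath. I'll run it as planned, with our usual matrix standards covering 5–500 µM in tissue.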